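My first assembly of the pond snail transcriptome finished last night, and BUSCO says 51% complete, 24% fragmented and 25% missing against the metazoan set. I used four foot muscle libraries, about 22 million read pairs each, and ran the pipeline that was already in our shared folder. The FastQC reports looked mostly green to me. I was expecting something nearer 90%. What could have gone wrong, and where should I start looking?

My best bet is that the pipeline assembled only part of your data or used unsuitable settings. Foot muscle lacks some genes, but 88 million pairs should do much better, and 24% fragmented suggests thin coverage or short contigs.

Start with the logs, comparing read counts before trimming, after trimming and entering the assembler. Look for subsampling, a single library being used, or harsh trimming. Around 90% of pairs should survive gentle trimming. If needed, rerun fastp with adapter removal, gentle quality trimming and a 36-base minimum, then pool all four libraries in Trinity or rnaSPAdes with the correct strand setting. Check too that BUSCO ran in transcriptome mode on the unfiltered assembly.

See which assembler ran, because SOAPdenovo-Trans can lose many genes on gently trimmed reads, probably through leftover errors or adapters. If that's yours, switch to Trinity, or try Rcorrector, then Trimmomatic with adapter clipping, SLIDINGWINDOW:4:15 and MINLEN:30, even if a quarter of the reads go, and compare BUSCO scores.

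If the counts and settings hold up, run SortMeRNA on a million pairs per library. Green FastQC reports don't rule out heavy ribosomal contamination, and if it takes up most of your reads, you need better mRNA enrichment or more depth.

Next, ask for the RNA traces and check coverage along long transcripts. A strong 3′ bias points to degradation, which needs fresh extractions. Mollusc 28S rRNA often splits naturally, so don't rely on RIN alone.

If everything passes, add public reads from other tissues of your species, such as ganglia and gonad. Keep the shared pipeline intact by making your changes in a copy.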